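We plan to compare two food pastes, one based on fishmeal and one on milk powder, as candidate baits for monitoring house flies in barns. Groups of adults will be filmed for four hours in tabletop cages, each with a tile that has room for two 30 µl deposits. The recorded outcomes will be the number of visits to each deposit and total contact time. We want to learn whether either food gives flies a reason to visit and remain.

Most people would first test each paste against water. However, a paste is also a moist, raised object. Flies can visit plain agar several times as often as water and stay far longer in total, sometimes about as much as at bait, so beating water says little about ingredients. This evidence comes from one laboratory strain of spotted-wing drosophila, and we will check whether it holds for house flies.

1. We will make the blank by heating agar in water with no additives, then letting 30 µl portions set on the tiles. A pilot without flies, starting at 1–2%, will identify a concentration that stays raised and resembles the pastes in size for four hours.

2. The primary pairings will be fishmeal against agar and milk against agar. Agar against water will measure the response to the blank, and fishmeal against milk will compare the candidates. A paste that dries quickly will also face water, since agar would outlast it.

3. Positions will be randomised, and every cage will have its own drinker. Scorers will log drying times and keep watching the original positions, because residue can still be eaten.

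4. Cages will be the replicates. Visits will be compared with a paired test, and contact time will be modelled separately as arrestment. Both will be reported as ratios with confidence intervals.

5. Every pairing will have its own analysis. We will neither pool blanks nor multiply ratios, since agar that is busy beside water may be almost ignored beside food.

6. We will repeat the analysis using only the period before drying, to see whether differences precede evaporation.

If agar exceeds water but a paste does not exceed agar, we will report that attraction beyond a non-nutritive deposit was not demonstrated. That would neither prove equivalence nor exclude feeding stimulation. Performance in barns will require separate testing.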